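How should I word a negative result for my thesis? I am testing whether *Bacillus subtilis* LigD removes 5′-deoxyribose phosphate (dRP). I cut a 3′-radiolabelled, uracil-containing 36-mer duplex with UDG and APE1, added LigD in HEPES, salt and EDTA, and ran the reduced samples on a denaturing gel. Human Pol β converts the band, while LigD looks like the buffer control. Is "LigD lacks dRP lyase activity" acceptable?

That conclusion is premature. Your substrate has a one-nucleotide gap beside the dRP, and this LigD releases dRP detectably only once the gap is filled. The lyase chemistry needs no metal, but filling needs both metal and nucleotide. Pol β acts without filling, so its success cannot validate your buffer for LigD.

Remove the excess EDTA and add about 0.6 mM MnCl₂. Set up three reactions containing no nucleotide, 10 µM templated dNTP or 10 µM templated NTP. Choose the nucleotide that pairs with the base opposite the original uracil. Incubate 60 nM LigD with 0.5–1 nM DNA for 30 minutes at 30°C, add fresh NaBH₄ to 100 mM on ice, and run 20% urea-PAGE.

Count 5′-phosphate, adenylated and ligated bands as product, since purified ligase can arrive already adenylated. Divide their sum by that sum plus remaining dRP, correcting against matched no-enzyme lanes.

The evidence for the filling requirement is limited to endpoint gels, so check it with your preparation. Release that appears only with nucleotide would explain your blank lane.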